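A chemist would expect surplus reagent to be harmless at worst. Yet I read that when ketones in natural organic matter are tagged as amines, a large excess gives nearly as little product as an underdose. The reason is unknown.

Vessel networks on chips show a similar curve. Some medium from tumour cultures makes them usefully tumour-like, but a lot deforms them until they no longer perfuse dependably, probably by overstimulating them. Both have their optimum in the middle.

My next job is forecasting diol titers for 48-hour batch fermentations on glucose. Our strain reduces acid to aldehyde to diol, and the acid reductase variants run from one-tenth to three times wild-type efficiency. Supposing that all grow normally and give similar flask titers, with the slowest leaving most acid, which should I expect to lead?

Naming the fastest would mean extrapolating along a curve that may turn downward. Activity is my reagent dose or medium fraction. With fermenter flux, aldehyde could build up, injure cells and return to acid, so a forecast based on speed would probably be too generous at the top.

I can't locate the peak from analogy. What I can say, on sparse evidence, is that the slowest could win despite its leftover acid and ordinary flask titer. I'll use the kinetics to book a spread: that variant, the best flask producer, one in the largest activity gap, and wild type. If overload matters, lower activity should improve both biomass and conversion.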